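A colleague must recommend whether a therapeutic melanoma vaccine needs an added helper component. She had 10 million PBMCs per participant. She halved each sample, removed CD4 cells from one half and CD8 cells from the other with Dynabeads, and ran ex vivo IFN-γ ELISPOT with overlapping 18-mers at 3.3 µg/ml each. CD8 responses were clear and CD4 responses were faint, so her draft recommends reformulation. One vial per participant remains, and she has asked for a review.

Retest with tenfold less peptide in the CD4 wells before recommending reformulation. The dose that CD8 cells need with 18-mers may hide about two thirds of the CD4 spots, so the apparent lack of help could come from the assay.

A single separation will give her twice as many wells from the last vial. She should treat the whole sample with anti-CD8 Dynabeads and plate the captured cells, beads included, at 3.3 µg/ml per peptide. They need no added presenting cells and give roughly the same counts as CD4-depleted PBMCs. The unbound cells supply the CD4 assay at 0.33 µg/ml. Capturing the CD4 cells instead could also cut their counts about threefold.

For 10 million starting cells, she should resuspend each fraction in 2 ml, plate 100 µl per well, and incubate for 24 hours.

The evidence for both CD4 losses is thin, so she should first titrate both fractions in a few responders with matched DMSO. Reformulation deserves discussion if CD4 responses remain weak at their best dose.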